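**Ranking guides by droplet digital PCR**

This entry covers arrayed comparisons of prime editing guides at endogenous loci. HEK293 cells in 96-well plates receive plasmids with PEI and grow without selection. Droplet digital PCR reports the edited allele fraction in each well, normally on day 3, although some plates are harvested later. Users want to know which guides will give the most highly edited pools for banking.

1. **Rank only wells harvested on the same day after transfection.** Expect edited fractions to shrink after day 3, even for neutral edits, so later plates are unfairly penalized. The probable cause is that heavily transfected cells both edit most and suffer most.
2. **Resample at three-day intervals until values settle.** Record late divided by early as retention. Evidence on the size of the loss is sparse, so use your own value for banking decisions.
3. **Compete recovered cells before calling an edit harmful.** Lacking a sortable signal, use genotyped clones. Mix edited cells 1:1 with unedited clones and separately with parental cells for twelve days. Constant ratios suggest that delivery caused the original loss.
4. **Try low-toxicity reagents and choose by late yield.** They can lessen the loss, though some may persist.
5. **If yield remains inadequate, integrate a selectable CAG-driven editor.** The usual CMV promoter can perform poorly after integration.
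6. **Verify editor expression if editing is low after a week of selection.** A shortage of editor makes good guides look bad.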